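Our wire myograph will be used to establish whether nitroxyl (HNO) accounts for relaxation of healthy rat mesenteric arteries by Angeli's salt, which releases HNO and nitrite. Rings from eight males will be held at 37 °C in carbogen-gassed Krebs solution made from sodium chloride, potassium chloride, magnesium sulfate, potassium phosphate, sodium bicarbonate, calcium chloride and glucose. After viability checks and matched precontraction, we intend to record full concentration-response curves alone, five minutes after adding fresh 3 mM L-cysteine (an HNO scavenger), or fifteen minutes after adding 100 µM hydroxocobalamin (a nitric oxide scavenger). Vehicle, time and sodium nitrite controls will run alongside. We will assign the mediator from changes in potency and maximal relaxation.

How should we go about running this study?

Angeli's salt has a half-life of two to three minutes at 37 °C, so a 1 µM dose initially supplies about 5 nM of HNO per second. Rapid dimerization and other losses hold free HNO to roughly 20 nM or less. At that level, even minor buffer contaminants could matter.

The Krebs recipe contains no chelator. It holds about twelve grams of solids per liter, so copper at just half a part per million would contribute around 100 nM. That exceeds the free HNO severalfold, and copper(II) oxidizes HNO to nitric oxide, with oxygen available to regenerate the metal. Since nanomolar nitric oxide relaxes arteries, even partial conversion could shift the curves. Can I trust the scavengers in such a bath? These estimates give grounds for doubt, but cannot say which arm would mislead. That takes an experiment, and what has been observed is a false negative. Unchelated Krebs can leave cysteine barely inhibiting Angeli's salt in healthy mesenteric arteries, while inhibition returns once EDTA is present. Hydroxocobalamin may reveal nothing either, so conversion by copper is an unproven explanation, and the evidence covers little beyond this donor and tissue. Vehicle, time and nitrite controls would give no warning.

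Would chelation disturb contraction? About 26 µM EDTA far exceeds the likely copper yet can bind only 1 to 2% of the calcium, so it should not.

Run the planned curves with that much EDTA in the Krebs throughout, after checking cysteine on a few rings with and without the chelator. I expect reduced potency or a smaller maximal relaxation with EDTA present. Either would favor HNO as the mediator, although cysteine is not selective enough to make that certain.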